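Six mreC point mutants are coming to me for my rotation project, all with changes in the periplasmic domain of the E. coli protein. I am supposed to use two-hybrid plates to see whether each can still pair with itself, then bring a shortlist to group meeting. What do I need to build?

The telling detail is that this is MreC pairing with MreC through its periplasmic domain. In that test, anchored fusions stay blue for some mutants whose domains alone go pale, so a full-length shortlist could come up short.

I need cytoplasmic T18 and T25 fusions of residues 33–367, both mutant, with no export signal, plus wild-type and empty controls. Pale spots are only leads, as proteolysis or a bad fold could produce them too. I'll check for proteolysis by western, then put my leads through full-length crosslinking.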